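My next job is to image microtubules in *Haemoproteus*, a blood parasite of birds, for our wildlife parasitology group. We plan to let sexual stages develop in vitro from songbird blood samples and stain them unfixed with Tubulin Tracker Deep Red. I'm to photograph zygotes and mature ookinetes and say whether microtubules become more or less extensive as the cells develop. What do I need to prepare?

This dye can only show microtubules that it can reach. In cultured *Plasmodium berghei*, it labels early sexual stages, but the membrane of the 24-hour ookinete largely keeps it out, which mimics microtubule loss. Lysophosphatidylcholine restores labeling in some of those cells. Labs don't all get the same result, and my parasite belongs to another genus, so I should treat this as a reason to check.

I'll divide my first batch of mature ookinetes in two. One tube will get 250 µg/mL lysophosphatidylcholine for 2 minutes and the other buffer alone. After washing, both will get dye at 1:2000 for 45 minutes at room temperature, as will an early-stage control. I'll find ookinetes by transmitted light before looking at fluorescence, so that my count includes dark cells.

Good labeling in the buffer tube would let me stain directly. With two dark tubes, I'd confirm that the dye works before trying other doses or times, watching cell shape. I'll run this comparison before the main series and fix spare cells for immunofluorescence to verify any apparent loss.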